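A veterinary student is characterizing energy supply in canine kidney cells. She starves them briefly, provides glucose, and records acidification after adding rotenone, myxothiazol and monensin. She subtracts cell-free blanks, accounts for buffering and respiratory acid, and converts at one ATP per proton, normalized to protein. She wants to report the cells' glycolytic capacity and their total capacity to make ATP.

**1. Why might her fully corrected result still be too high?**

These drugs can leave an acidification signal even in cells without sugar. Cell-free blanks miss it, and the respiratory correction is zero after full inhibition. It may approach a fifth of the glucose value, although evidence for that size is slim.

**2. How should she measure it?**

She should give parallel wells only glutamine or only pyruvate, with the same starvation, drugs, timing and calculations. Their post-drug apparent capacity is B, and the glucose result is G. Earlier readings will not do, because the floor may emerge only after injection.

**3. How should B change her report?**

She should show G, B and B/G, calculate G − B per independent experiment, and give total capacity (glycolytic plus oxidative maxima) with and without B. Conclusions should survive both versions, since subtraction assumes an unproven equal background in glucose. To test that, she can compare acid and lactate production over the same interval in glucose and glutamine wells. Surplus acid near B with glucose supports subtracting it.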